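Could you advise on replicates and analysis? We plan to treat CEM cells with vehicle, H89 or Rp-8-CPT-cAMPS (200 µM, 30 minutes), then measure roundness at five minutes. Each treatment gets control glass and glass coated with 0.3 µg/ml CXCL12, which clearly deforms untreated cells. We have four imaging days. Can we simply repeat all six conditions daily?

Before spending sessions on repeats, I'd ask whether your competitive inhibitor can withstand the stimulus, since replication won't rescue a drug overwhelmed by a rising messenger. CXCL12 increases cAMP in CEM cells despite acting through Gi, and that is probably why the Rp compound can fail on a 1 µg/ml coat and make H89 look misleading.

That problem needs strong stimulation. Your coat is already about threefold weaker, at a level where this pretreatment reduces deformation in this line, and you have a clear response to inhibit.

So yes, run all six conditions each day with an independent culture. Average the cells within each condition, calculate the CXCL12-induced change for each treatment, and compare drug with vehicle, paired by day. Treat the four cultures as your replicates, and keep the doses as planned.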